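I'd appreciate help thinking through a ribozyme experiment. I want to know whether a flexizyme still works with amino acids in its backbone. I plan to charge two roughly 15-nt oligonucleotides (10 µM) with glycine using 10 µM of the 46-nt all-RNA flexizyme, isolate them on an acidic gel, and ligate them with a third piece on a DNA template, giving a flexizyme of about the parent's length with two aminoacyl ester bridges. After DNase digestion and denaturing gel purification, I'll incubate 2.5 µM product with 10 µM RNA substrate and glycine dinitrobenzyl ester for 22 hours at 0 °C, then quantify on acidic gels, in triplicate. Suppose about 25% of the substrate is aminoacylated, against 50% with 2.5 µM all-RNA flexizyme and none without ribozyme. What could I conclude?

On its face, the bridged flexizyme works, giving half the parent's yield. The all-RNA flexizyme used for charging deserves a thought, because any that remained would run with your product on the final gel. However, the earlier acidic gel separates its 46 nucleotides widely from the 15-nt pieces, leaving traces at most. Even 1% contamination, or 25 nM, would need about 100 turnovers to charge 2.5 µM substrate, whereas your parent control manages about two. Carryover cannot plausibly explain that much product. You can conclude that a flexizyme with two glycine bridges remains catalytically active, reaching about half the all-RNA yield at 22 hours under these conditions.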